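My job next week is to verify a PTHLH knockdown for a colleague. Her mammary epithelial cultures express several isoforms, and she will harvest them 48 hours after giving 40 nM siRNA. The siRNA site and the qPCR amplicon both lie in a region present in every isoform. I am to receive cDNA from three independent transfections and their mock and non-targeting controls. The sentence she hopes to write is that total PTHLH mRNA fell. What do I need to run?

Ordinarily I would run one qPCR assay, which has the drawback of hiding how individual isoforms behave. Does that matter for this job?

It would if her siRNA matched a single isoform and her conclusion named it. In cells like hers, such an siRNA can push the remaining isoforms up or down, usually less than it moves the target, and PTHLH is among the genes known to show sibling changes. I would then need to measure every expressed isoform for each siRNA.

But her siRNA site is in all of them, so there is no untargeted sibling that I am assuming stays constant. The amplicon is shared too, and her sentence concerns only the total. Even if the isoforms fall unequally, this assay measures the quantity she wants to report.

I will run the shared assay in technical triplicate, normalize to stable reference genes and compare with her controls. If the decrease exceeds control variation across the transfections, I will tell her to write the sentence as planned.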